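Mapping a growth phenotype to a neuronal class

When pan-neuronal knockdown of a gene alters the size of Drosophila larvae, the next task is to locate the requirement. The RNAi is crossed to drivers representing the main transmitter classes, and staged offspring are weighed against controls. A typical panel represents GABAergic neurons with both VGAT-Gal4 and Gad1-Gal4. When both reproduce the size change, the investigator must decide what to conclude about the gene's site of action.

The common VGAT-Gal4 line also labels the larval insulin-producing cells (IPCs), growth regulators that Gad1-Gal4 omits. As the two patterns differ and each is only partly GABA-positive, agreement may reflect separate neurons. Stain both patterns for Ilp2 and GABA, and test Ilp2-Gal4 knockdown even when insulin signalling appears normal. Then exclude IPCs from VGAT-Gal4 using Ilp2-LexA and LexAop-Gal80, confirming protection by staining. Relative to matched controls, complete rescue implicates IPCs, partial rescue suggests multiple sites, and none points elsewhere. A GABAergic assignment still requires intersectional evidence validated by GABA staining.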